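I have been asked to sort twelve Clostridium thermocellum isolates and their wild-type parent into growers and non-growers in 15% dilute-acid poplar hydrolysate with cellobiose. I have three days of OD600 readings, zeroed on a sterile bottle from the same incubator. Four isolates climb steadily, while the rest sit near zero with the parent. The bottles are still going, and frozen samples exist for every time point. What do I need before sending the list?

I should blank each sample with its own supernatant before calling anything a non-grower. Wild-type and tolerant C. thermocellum can both lighten poplar hydrolysate enough to read negative against a sterile bottle, so fading could be cancelling modest growth.

I will read each mixed sample against water, centrifuge it, and subtract its supernatant reading at the same dilution and path length. A rise from time zero beyond replicate noise means growth. This correction is unvalidated here, and freezing can break cells, so I will confirm with counts on fresh cultures. Meanwhile, flat means unresolved.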